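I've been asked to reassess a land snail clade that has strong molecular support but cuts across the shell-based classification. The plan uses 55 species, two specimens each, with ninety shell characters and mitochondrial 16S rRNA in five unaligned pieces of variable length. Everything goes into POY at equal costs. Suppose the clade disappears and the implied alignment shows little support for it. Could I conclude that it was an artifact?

I would be judging a result using data arranged to fit that result. When a procedure picks both the explanation and the correspondences among observations, a close match between them is partly its own work.

The implied alignment is such a product, and the shells help choose it. Bases could shift toward the shell tree despite equal costs, erasing the signal I am supposed to assess. I might then dismiss real molecular conflict. This can happen with arthropod rRNA, though the evidence is narrow, and for snails it is a suspicion. To check, I should rerun without the shells and, if possible, with a different anatomical matrix. If the clade comes and goes while the alignment changes, I can't call it an artifact on these grounds.

A fairer test fixes homology before the shells have a say. I'll align to mollusc secondary-structure models, confirm stems by compensatory substitutions, and load the reliable positions as prealigned, with gaps as a fifth state. Only ambiguous regions will be optimized, each separately, with non-homologous helices kept apart. Then I'll look for the clade in the fixed sites alone and in the constrained combined tree, and report any surviving disagreement with the shells.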